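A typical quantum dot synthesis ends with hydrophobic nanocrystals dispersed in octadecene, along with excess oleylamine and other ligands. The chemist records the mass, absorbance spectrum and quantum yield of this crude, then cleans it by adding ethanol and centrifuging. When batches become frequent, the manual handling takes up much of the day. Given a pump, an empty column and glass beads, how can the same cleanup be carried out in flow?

Start with what holds the dots back. A centrifuge collects agglomerates because they are dense. A bed of coarse beads needs them to stick, and dots precipitated with ethanol do not adhere on their own.

The synthesis, however, leaves the dots in an oil that can wet hydrophobic surfaces, helped by oleylamine. If that oil remains a separate liquid, it coats the beads and holds the dots in a film. The loading solvent must therefore be immiscible with the crude, which points to methanol. Ethanol mixes more readily with oil and ligands, so it extracts better but erodes the film. It belongs in a short, final wash.

The procedure follows from this order.

1. Shake crude with octadecyl-silanized nonporous beads and methanol under ultraviolet light. Look for glowing, coated beads rather than flocs or floating droplets.
2. Pack these beads, sized about 70–110 μm. Inject a dye pulse and define VE as the volume eluting 99.5% of its integrated signal.
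3. Condition with methanol and load crude together with methanol. Start at 2 mL of crude per 24 mL column, at up to 10 mL/min, keeping the band within three quarters of the bed. If dots escape, check wetting and load less.
4. Wash with about 2 VE of methanol.
5. Wash with about 0.5 VE of ethanol, shortening this if dots emerge.
6. Elute with hexane and collect the fluorescent fraction.

Recovery is product absorbance times volume divided by feed absorbance times volume, using dilution-corrected first-exciton peaks. Removal is the mass of waste residue, dried overnight at 100 °C, divided by crude mass. Also check quantum yield, and measure residual ligands by gas chromatography.

Expect to recover roughly four fifths of the dots, about as clean as after one precipitation. The gain is automation. Evidence is limited to one CdSe/ZnS formulation, so make these checks on your own.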